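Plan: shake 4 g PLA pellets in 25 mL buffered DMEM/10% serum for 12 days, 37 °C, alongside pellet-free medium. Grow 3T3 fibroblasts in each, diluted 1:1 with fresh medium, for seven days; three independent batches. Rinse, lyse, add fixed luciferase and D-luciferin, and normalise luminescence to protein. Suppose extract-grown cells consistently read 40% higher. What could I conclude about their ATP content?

Let's follow what reaches the luminometer. We supply fixed luciferase and luciferin, so within the linear range the light tracks ATP in the lysate. The pellet-free medium has had the same twelve days of warming, which accounts for ageing of the serum and nutrients.

Could something from the PLA change the luciferase reaction itself? The likely leachates are lactic acid and short oligomers, and acid can alter light output. However, we rinse the cells before lysis. If a rinse leaves roughly 1% of the medium, those substances are heavily diluted, and anything retained inside the cells is also diluted into buffered reagent. These traces would have to boost the enzyme by 40%, which is implausible. Spiking ATP into both lysates would confirm equal recovery if we wanted that.

We should also consider the denominator. Protein normalisation corrects for the amount of cell material, but ATP per cell would rise by the same proportion only if protein per cell stayed constant.

So we can conclude that extract-grown fibroblasts contain about 40% more ATP per unit protein than matched controls after seven days. That describes the size of the ATP pool, without telling us whether production rose or consumption fell.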